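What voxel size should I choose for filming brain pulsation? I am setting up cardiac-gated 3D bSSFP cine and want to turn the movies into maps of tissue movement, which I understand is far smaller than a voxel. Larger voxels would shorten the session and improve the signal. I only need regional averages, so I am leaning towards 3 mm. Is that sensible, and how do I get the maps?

Choose one isotropic size between 1.2 and 1.8 mm and use it for everybody. You might expect 3 mm merely to soften the maps, but with phase-based optical flow it can raise the estimates, and regional averaging will not remove a systematic bias.

The calculation essentially divides phase change over time by phase gradient over space. Blur need not reduce that ratio, and fluctuating fluid signal inside a large voxel may pass for movement. That explanation is untested, and the inflation has no established size.

For the maps, pad your volumes to equal dimensions and apply a six-orientation complex steerable pyramid. Its responses supply amplitude A and phase φ. Tile the cycle five times, filter Δφ to the first four cardiac harmonics, and solve ∇φ·u ≈ Δφ by least squares across orientations and the two finest levels. Weight by A² and a Gaussian, initially σ = 6 mm, then convert u to millimetres.

If 3 mm still appeals, first scan one volunteer twice at each size and see whether the discrepancy exceeds repeat variability.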